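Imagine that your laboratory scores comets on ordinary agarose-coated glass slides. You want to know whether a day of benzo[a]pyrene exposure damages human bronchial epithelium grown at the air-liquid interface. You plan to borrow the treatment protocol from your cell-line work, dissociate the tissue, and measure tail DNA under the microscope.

Look at the repair inhibitors in that borrowed protocol. On CometChip, these cultures show extra damage in vehicle controls when given the conventional 1 mM hydroxyurea and 10 µM cytarabine. A quarter of each leaves about 20% tail DNA and still exposes benzo[a]pyrene damage. Your cells meet those drugs before they ever reach a slide, so take the same precaution. Start with 0.25 mM and 2.5 µM beneath the insert for all 24 hours, titrate briefly on your slides, and keep a nontoxic level that gives low controls and a clear positive.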